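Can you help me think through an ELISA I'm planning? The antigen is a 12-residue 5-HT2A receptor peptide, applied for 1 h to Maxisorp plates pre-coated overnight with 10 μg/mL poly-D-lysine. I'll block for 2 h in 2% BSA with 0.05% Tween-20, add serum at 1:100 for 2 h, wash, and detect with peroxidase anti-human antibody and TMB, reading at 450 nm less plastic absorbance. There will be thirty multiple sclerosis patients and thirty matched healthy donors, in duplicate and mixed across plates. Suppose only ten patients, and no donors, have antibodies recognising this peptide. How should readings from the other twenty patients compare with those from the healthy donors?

The obvious expectation is that the other twenty patients will read like the healthy donors, since neither group has antibodies to the peptide and both should give only background.

What could undo that is the poly-D-lysine. A positively charged coating can hold some serum immunoglobulin nonspecifically, and subtracting the plastic's absorbance won't remove that signal. Your negative sera may therefore read noticeably above empty wells, and some will be stickier than others.

To separate the twenty patients from the donors, however, that sticking would have to be systematically greater in multiple sclerosis serum, for example because it contained much more immunoglobulin. The characteristic IgG excess in multiple sclerosis is in the cerebrospinal fluid, while serum concentrations are usually normal. Both groups meet the same surface at the same 1:100 dilution, and two hours in BSA and Tween should reduce the sticking for both. Matching the donors and mixing samples across plates also removes the main routine sources of a group difference. The coating should thus affect the level of the shared background, with little reason to favour patients.

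The obvious expectation holds. The twenty patients should overlap the thirty donors, with a similar average and spread and perhaps an occasional high reader in either group. Any clear rise in the overall patient average should come from the ten with peptide antibodies, which you will see best by plotting individual values.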